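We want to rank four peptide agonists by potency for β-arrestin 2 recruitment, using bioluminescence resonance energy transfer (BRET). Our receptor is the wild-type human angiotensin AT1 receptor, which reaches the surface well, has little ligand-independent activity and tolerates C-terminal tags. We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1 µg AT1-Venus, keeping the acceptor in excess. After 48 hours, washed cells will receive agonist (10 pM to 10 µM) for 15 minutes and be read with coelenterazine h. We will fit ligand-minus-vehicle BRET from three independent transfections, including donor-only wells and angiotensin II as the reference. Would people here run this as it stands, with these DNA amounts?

The tenfold DNA excess is the first thing to think about. With the luciferase on arrestin, the signal reflects the fraction of arrestin brought near Venus, so scarce donor and plentiful receptor is the useful direction. DNA ratios aren't protein ratios, but all four peptides will face the same expression levels within a transfection.

Could that much receptor recruit arrestin before we add anything and use up the window? That would worry me with a constitutively active or poorly trafficked receptor, but yours has little basal activity, reaches the surface and tolerates the tag. Crowding may add some bystander BRET, whose resting level comes out with the vehicle subtraction, and donor-only wells cover luciferase bleed-through.

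Then there is receptor reserve. If arrestin becomes limiting, an efficacious agonist can reach its plateau without occupying every receptor, shifting its EC50 left and making partial agonists look fuller. That would matter if you wanted affinities or intrinsic efficacies. You want recruitment potency, which legitimately includes both, and angiotensin II anchors it in this system.

Abundant receptor could also soak up peptide at the low end. As an illustration, 50,000 cells with a million receptors each in 100 µL comes to about 0.8 nM. That could compress differences between subnanomolar agonists, but with a shared receptor pool it should tend to bring them together rather than swap them, and it matters progressively less above that range.

Does the readout treat the peptides equally? They might stabilise different receptor-arrestin geometries and give different maximal BRET, but fitting each curve's own plateau keeps that scaling out of the EC50. AT1 holds arrestin through internalisation, and the Venus travels with it, so I expect a sustained signal at 15 minutes. A slow binder might not have fully equilibrated, though the common time point still gives a well-defined comparison. Washing removes most serum peptidases, and six orders of magnitude in concentration should bracket the curves, with three transfections showing which differences are reproducible.

None of this gives me a reason to change the design. I would run it as it stands, with 100 ng of arrestin donor and 1 µg of AT1-Venus, and report the ranking as recruitment potency at 15 minutes relative to angiotensin II.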